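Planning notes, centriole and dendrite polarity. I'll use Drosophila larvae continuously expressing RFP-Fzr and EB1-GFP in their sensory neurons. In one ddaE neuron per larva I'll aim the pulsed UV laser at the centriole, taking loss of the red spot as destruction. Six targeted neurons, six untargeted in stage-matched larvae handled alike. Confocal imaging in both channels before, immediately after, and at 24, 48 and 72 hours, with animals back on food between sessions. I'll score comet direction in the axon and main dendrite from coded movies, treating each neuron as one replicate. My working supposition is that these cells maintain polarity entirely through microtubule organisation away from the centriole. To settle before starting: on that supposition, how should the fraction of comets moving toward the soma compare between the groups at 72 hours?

Losing the red spot could mean that I have only bleached it, and an intact centriole would also give unchanged polarity. However, RFP-Fzr is made continuously, so fresh protein should relabel a surviving centriole, probably within hours. I am already imaging red at 24, 48 and 72 hours, so bleaching would reveal itself as a returning spot. A spot that stays absent throughout is good evidence of destruction, and any neuron in which it returns counts as a failed ablation.

If polarity is maintained entirely away from the centriole, removing it leaves the relevant nucleation and guidance machinery working. EB1 marks growing plus ends, so comets travel toward the soma on minus-end-out microtubules and away from it on plus-end-out ones. Six neurons per group could reveal a substantial shift toward mixed polarity, though not a difference of a few percentage points.

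At 72 hours, the fraction moving toward the soma should be essentially the same in targeted and untargeted neurons: roughly 90% in the main dendrite and close to zero in the axon.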